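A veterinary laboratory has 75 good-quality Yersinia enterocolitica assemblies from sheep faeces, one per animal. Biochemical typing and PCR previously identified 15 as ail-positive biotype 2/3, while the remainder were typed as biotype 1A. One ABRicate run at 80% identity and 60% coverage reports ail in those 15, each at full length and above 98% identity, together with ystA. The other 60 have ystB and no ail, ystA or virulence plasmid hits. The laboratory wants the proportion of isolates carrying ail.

Take the calls at face value and report 15 of 75, or 20%. The justification follows from how a gene becomes a row in the output.

A carrier is counted only if its gene is assembled, aligns to a database entry, and passes both cutoffs. Identity measures the share of aligned positions that match, and coverage measures how much of the reference is spanned. If p is the true carriage proportion and s is the chance that a carrier clears these steps, then, with negligible false hits:

Expected observed proportion = p × s.

Good assemblies largely take care of the first step, leaving s to depend on the distance between the reference and the carried gene. Carriers within a species tend to have similar copies, so they tend to pass or fail together. If the reference is too distant, s can approach zero, and the output is blank whatever p may be.

That is the likely explanation for VFDB screens missing Y. enterocolitica ail at these thresholds. Because s belongs to one gene in one species, detecting other genes, or ail in Y. pseudotuberculosis, does not establish it. An unvalidated blank calls for a same-species carrier as a control, followed by annotation.

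Here, independently known Y. enterocolitica carriers were in the run, and all were found with identities far above the cutoff. The reference is evidently close to this species' gene, so s can be taken as about one and the usual proportion applies.

To finish, count each positive isolate once and divide by the 75 screened. Note that the accompanying markers agree, with ystA in the positives and ystB in the negatives. Then state the software, database version, thresholds and agreement with PCR alongside the 20%. No correction or second search is needed.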